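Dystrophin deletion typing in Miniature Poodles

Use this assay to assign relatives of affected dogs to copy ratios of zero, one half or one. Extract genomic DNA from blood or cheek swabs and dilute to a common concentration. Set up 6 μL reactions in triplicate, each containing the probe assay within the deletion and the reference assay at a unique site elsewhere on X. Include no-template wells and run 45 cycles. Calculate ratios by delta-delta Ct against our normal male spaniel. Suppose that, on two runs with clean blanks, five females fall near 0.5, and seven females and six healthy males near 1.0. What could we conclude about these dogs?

The five females near 0.5 are heterozygous carriers of the deletion. The seven females near 1.0 do not carry it, and the six healthy males have the tested segment intact.

Because both assays lie on the X chromosome, a normal male has one target and one reference copy, and a normal female has two of each. Both give a ratio of one, so a male calibrator serves for either sex. A carrier has one target copy for two reference copies and gives one half. An affected male would amplify only the reference and score zero.

Delta-delta Ct assumes that both assays double their product each cycle, so could unequal efficiencies make a normal female look like a carrier, or the reverse? The constant offset between assays cancels against the calibrator, and the remaining error grows with the difference in template input. Here the DNA is diluted to a common concentration, and a female's second X shifts the Ct by only about one cycle. Even with one assay at 90% efficiency and the other at 100%, the ratio would move by roughly 5%. Mimicking a twofold difference would take a several-thousandfold mismatch in input. The healthy males also fall where they should, and the females form two groups at the predicted values on both runs, so efficiency does not put these assignments in doubt.

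Each son of a carrier has a 50% chance of inheriting the deletion and being affected, and each daughter by a normal sire has a 50% chance of being a carrier. The other seven females and the six males can be recorded as clear of this deletion.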